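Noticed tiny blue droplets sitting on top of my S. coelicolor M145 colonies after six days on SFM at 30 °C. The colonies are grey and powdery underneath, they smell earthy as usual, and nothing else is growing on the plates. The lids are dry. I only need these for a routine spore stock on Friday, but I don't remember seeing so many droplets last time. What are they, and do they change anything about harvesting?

They are almost certainly droplets of exudate coloured by actinorhodin, the blue antibiotic that M145 normally makes. The aerial surface is very water repellent, so liquid released by the colony beads up on top. The amount varies with plate moisture, agar depth, colony density and age, so seeing more than last time is no cause for concern. Grey, powdery growth means you have mature spores, and you can harvest on Friday as planned.

There is no need to remove the droplets first. Add about 5 to 10 mL of sterile water per plate and rub the surface gently with a sterile cotton bud or loop, without digging into the agar. Transfer the suspension to a tube, vortex hard for a minute or so to break up the spore chains, and filter through sterile non-absorbent cotton wool to remove mycelium and agar. If the spores float and refuse to wet, about 0.01% Tween 80 in the water helps.

Spin at roughly 2,000 to 3,000 g for ten minutes and pour off the supernatant promptly, as the pellet can loosen. The liquid may be blue or purple, and discarding it removes most of the soluble pigment. If it is strongly coloured, wash once more with water, though a remaining tint is harmless. Resuspend in about 1 mL of sterile 20% glycerol and freeze in a few aliquots, at -20 °C for working stocks or -80 °C for long storage.

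Plating a dilution series from one thawed aliquot will give you both a titre and a purity check. If these plates carry only well separated colonies, pool two or three plates or resuspend in a smaller volume, since they will yield far fewer spores than a confluent lawn.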